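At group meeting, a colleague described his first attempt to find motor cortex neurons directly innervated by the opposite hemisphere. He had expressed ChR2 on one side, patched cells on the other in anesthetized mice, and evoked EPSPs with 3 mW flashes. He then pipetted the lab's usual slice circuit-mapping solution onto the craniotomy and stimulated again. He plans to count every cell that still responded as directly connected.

Such responses arise both from illuminated terminals contacting the patched cell and from neighbors driven to spike. The slice solution's micromolar tetrodotoxin (TTX) may never silence deep neighbors, while its 4-aminopyridine, a convulsant, makes them more excitable. His surviving EPSPs are therefore ambiguous.

He should repeat the experiment with 1 mM topical TTX alone and stronger light. In vivo, that combination preserves direct EPSPs and removes indirect ones. He should deliver 2 ms pulses and short trains at roughly 20 mW in a 400 µm spot, both before TTX and after current injection stops producing spikes. Only persistent responses count as direct, although weak connections might be overlooked. Blocking a few with topical 20 mM NBQX and 30 mM AP5, and excluding local opsin-positive somata, will confirm their source.

Baseline latencies from around 15 cells can then supply a threshold, likely about 5 ms, for drug-free classification under matching illumination. Few pathways have been tested this way, so he should confirm that his groups separate and retain TTX if they do not.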